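PET cell tracking is meant to show where injected cells go. It actually follows their radioactive metal label, which dying cells release and bone takes up, so scans exaggerate migration to the skeleton.

RNA staining is often meant to locate an active gene. Yet H19 RNA in fetal muscle can gather well away from either gene copy, perhaps moving there after synthesis. In both methods, the thing detected has become separated from the thing sought.

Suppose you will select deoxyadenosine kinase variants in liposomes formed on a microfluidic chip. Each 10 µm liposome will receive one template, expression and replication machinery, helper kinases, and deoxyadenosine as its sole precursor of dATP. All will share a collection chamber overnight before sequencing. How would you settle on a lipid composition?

| Case | Source | Marker | False location |
|---|---|---|---|
| PET | Cell | Metal | Bone |
| Staining | Gene | RNA | Distant spot |
| Selection | Active kinase | Nucleotide | Inactive neighbour |

**Prediction:** Shared nucleotide would let inactive genes replicate and pass as active. This is untested here, but guanylate kinase liposomes do cross-feed, probably by leakage.

**What to do:** Don't trust charge or separate encapsulation to keep a nucleotide with its gene.
- Try about 30 mol% cholesterol, which gives partial protection with guanylate kinase, alongside a cholesterol-free membrane.
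- Make active and inactive liposomes in separate runs. Incubate replicates alone and mixed 1:1, with external DNase.
- Quantify each template by qPCR. Inactive DNA gaining from the mixture reveals cross-feeding.
- Choose the composition with the greatest enrichment that returns enough active DNA.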